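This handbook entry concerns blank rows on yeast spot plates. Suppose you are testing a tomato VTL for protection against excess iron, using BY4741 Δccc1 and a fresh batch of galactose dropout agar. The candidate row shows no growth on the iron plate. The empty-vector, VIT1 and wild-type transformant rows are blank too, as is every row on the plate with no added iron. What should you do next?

Troubleshoot the medium and cultures, and keep your present strain.

1. Read the plate without added iron first. Retesting in DY150 is for VTL transformants that grow normally but show no rescue on iron in BY4741, as happens with Medicago VTL4 and VTL8. Here even unstressed controls fail, so rescue has not been tested.
2. Check the nitrogen base, sugar and dropout mix, because one recipe error can stop every row.
3. Restreak on proven selective plates to confirm that the transformants are viable.
4. Correct the fault and repeat the assay.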